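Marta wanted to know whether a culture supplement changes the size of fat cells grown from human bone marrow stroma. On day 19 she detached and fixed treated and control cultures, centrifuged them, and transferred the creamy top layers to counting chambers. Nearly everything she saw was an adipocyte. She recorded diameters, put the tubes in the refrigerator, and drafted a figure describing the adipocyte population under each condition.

Taking the top layer is a reasonable purification, and with washing it can give roughly nine-tenths purity by eye. Marta's figure, however, describes all the adipocytes, and a clean layer says nothing about how many sank. That share is poorly documented, so she needs to measure it.

She should examine the stored pellets and remaining liquid for nucleated, lipid-rich cells. At the next harvest, she should reserve a mixed aliquot before centrifuging and compare each fraction's counts and diameters with it, particularly beyond 30 µm. Maturity should be scored from size together with droplet appearance, since small cells often take up lipid dyes too.

Her cells are among those that can float, as are C3H10T1/2 and mouse ear mesenchymal cells. Yet six-day OP9 cultures should be expected to sediment at all stages, spanning about 7–40 µm with many over 35 µm. The difference is unexplained, so each culture needs checking. If her pellets hold adipocytes she needs, or she wants particular diameters, she should add a gentle size separation.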